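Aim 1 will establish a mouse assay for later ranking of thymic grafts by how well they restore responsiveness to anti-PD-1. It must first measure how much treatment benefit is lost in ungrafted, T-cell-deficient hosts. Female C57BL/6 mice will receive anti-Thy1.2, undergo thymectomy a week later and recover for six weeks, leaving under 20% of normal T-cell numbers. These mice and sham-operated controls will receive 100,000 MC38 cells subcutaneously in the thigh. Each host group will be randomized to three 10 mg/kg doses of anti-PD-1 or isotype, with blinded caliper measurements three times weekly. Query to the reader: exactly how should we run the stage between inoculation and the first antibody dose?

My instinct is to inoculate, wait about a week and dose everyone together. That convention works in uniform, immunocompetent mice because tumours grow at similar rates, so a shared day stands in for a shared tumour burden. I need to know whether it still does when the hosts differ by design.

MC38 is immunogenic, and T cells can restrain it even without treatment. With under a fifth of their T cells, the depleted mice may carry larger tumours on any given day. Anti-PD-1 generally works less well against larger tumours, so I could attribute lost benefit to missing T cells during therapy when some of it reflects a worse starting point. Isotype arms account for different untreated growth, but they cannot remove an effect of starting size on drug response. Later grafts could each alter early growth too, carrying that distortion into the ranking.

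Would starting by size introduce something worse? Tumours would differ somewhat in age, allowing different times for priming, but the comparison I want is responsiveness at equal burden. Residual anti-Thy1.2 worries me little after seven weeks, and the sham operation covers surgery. What I have not established is that a fair comparison will show any difference. To rank grafts, I need shams to benefit substantially more than depleted mice. If size changes response as I have argued, could my chosen size erase that gap? The surviving T cells might cope with a small tumour, and even normal numbers might fail against a large one. Testing only shams would reveal just the second problem.

I cannot reason my way to the right volume. It has been found experimentally with MC38 that barely palpable tumours can respond in severely depleted hosts too. Results with larger tumours in intact mice are mixed between laboratories, so a borrowed threshold may not hold here. Chemoradiotherapy can open a gap when neither host responds, although support for that is limited.

I would first pilot anti-PD-1 and isotype in both hosts at several starting sizes, including 100–200 mm³, then enrol at the size that most clearly separates their benefit. If none does, I would pilot 12 Gy locally with 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, beginning antibody two days afterwards.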